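A mouse geneticist would naturally assume that correct DNA fragments and correct sequencing prove a clean gene replacement. Both can hold while a duplicated normal copy sits beside the edited one, since neither distinguishes it from the copy on the partner chromosome. When two explanations predict identical results in every test, adding similar tests settles nothing.

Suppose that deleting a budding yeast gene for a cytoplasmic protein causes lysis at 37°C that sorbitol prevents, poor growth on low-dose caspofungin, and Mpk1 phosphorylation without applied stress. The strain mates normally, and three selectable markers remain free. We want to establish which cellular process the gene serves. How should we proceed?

The tempting answer, wall biogenesis, occupies the place of the clean replacement. Its hidden rival is excess turgor from glycerol. Sorbitol offsets that pressure, Mpk1 responds to it, and caspofungin blocks the reinforcement that keeps the cell intact. All three phenotypes can thus suggest weakness in an apparently fortified wall.

Choose measurements on which the explanations differ. Digest washed log-phase cells in water with Zymolyase 20T at 150 µg/ml, tracking A600 against wild type and enzyme-free samples. Measure intracellular glycerol per unit of culture density, and use two markers to delete GPD1 and GPD2. Fast digestion, normal glycerol and unchanged phenotypes favour wall biogenesis. Slow digestion, raised glycerol and suppression favour glycerol homeostasis. With mixed results, report only constitutive wall stress.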